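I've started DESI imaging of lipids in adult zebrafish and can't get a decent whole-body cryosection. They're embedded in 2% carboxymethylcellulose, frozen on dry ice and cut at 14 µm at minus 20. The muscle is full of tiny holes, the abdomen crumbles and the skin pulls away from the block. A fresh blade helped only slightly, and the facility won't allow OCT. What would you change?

I'd change the freezing first. Tiny holes in muscle are typical of ice crystals, and dry ice alone freezes a whole fish too slowly. Use a small mould with minimal medium and freeze it in isopentane chilled with dry ice, or with liquid nitrogen if holes persist. Remove it once solid to limit cracking. Existing holes are permanent, so keep the old blocks for practice.

The skin probably separates because 2% CMC gives little support, and water and mucus prevent bonding. Blot the fish well, coat it in medium, and embed in 5% CMC with 10% gelatin, cooled until barely pourable. A good MS-compatible alternative is 7.5% HPMC with 2.5% PVP, which can be used chilled.

The abdomen may be too cold, or full of food or eggs. Fast the fish for 24 hours if your protocol allows, freeze promptly after euthanasia, and practise on males. Equilibrate the block in the cryostat for 30 to 60 minutes, then cut slowly at 16 to 20 µm. Try minus 16 to minus 18 if it shatters, or nearer minus 25 if it smears.

If the abdomen still won't hold, collect sections on Kawamoto cryofilm and mount it flat on a slide. Run a blank of film and medium to check for background ions with your DESI solvent.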